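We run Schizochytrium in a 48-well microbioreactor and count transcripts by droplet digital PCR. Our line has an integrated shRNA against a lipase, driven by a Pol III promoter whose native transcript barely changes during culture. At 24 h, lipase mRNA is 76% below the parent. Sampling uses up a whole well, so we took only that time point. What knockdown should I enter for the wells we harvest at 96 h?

The usual choice is to carry 76% forward, but that overstates late silencing, however precise the instrument. In Schizochytrium, shRNA knockdown fades even with a steady promoter, possibly because the host has no RNA-dependent RNA polymerase (RdRP) to amplify it. Supplying an RdRP recovers roughly 20% at 96 h, which offers a provisional discount. Subtract 20 points or divide by 1.2, and enter about 56–63%, marked as an estimate. The size of the loss is uncertain, so reserve shRNA and parent wells for a 96 h reading next time.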